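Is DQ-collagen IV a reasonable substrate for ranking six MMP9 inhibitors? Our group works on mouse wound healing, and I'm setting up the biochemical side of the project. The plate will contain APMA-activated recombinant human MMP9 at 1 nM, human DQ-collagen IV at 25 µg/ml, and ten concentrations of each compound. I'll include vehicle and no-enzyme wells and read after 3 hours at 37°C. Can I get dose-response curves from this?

The enzyme in your wells is human MMP9, and at 1 nM it digests human DQ-collagen IV well enough for reproducible inhibitor titrations. So yes, your design is suitable.

Substrate choice becomes a problem when people put recombinant mouse MMP9 into this same assay. At about 1 nM, it can be expected to give no usable signal, even while it cleaves gelatin or a fluorogenic peptide. Your group's work on mice has no bearing on a plate that contains only the human enzyme.

Do the APMA activation overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35. Set up the dilution series as you describe, and take your 3-hour reading with excitation at 495 nm and emission at 515 nm. Using the vehicle wells as the uninhibited value, calculate:

Percent inhibition = 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

Plot that against log concentration, fit a curve for each compound, and rank the six by IC50.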